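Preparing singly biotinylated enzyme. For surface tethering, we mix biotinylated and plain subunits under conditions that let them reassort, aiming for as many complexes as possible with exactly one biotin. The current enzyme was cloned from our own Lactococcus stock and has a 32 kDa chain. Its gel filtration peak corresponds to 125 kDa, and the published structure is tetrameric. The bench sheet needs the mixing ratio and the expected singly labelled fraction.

Both answers depend on the subunit count, n. Establish it first, because a hexamer can elute like the published tetramer.

1. Compare your clone's sequence with the structure's. A single strain-specific cysteine can change n.
2. Run SDS-PAGE with and without reductant. Disulfide-linked pairs may build larger complexes and will not reassort as independent chains. If you find them, compare native masses with and without DTT.
3. Measure species by mass photometry and native mass spectrometry in the intended redox state. These methods avoid the column's shape bias.
4. Repeat at several concentrations and times after dilution, approaching tethering conditions. A dissociating complex has no single n.
5. For one stable species with random mixing, use a biotinylated fraction p = 1/n. The singly labelled fraction is np(1 − p)^(n − 1). A tetramer needs one labelled chain to three plain and gives 42%. A hexamer needs one to five and gives 40%. Using the tetramer recipe on a hexamer would leave nearly half the complexes with multiple tethers.
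6. Record the variant, buffer, concentration and redox state, since the ratio holds only for those conditions.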